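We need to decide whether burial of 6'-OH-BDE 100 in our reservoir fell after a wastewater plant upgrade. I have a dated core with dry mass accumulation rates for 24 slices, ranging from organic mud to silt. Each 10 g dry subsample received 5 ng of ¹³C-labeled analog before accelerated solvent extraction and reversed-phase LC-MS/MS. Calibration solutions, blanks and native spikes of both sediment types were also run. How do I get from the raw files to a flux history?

Your history depends most on which peaks you integrate. Both the analyte and its label partly turn into an unidentified OH-pentaBDE that appears just ahead of the parent in the same transitions. Your extraction increases that conversion beyond what calibration solutions show. Counting only the parent sacrifices signal, and the resulting false nondetects could distort the trend.

1. Compare each spiked sediment with a calibration solution. Establish how far ahead the product runs in both channels and estimate how much has converted.
2. Widen the window to contain the pair and any drift. Mud and silt may shift retention differently, so let each injection's ¹³C trace fix the positions.
3. Require coelution with the corresponding labeled peak and a confirmation transition for each native peak. Reject other peaks, since isomers share these transitions. Examine the earlier position even in slices with no parent, and mark detections based solely on it.
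4. Total the parent and product areas within each channel, then take R = native total/labeled total. Treat calibration solutions and blanks identically.
5. Fit the calibration as R = a × (native/labeled concentration ratio) + b. Each slice contains C = [(R − b)/a] × 5/10 ng/g.
6. Compare product area/total area between channels. A discrepancy points to unequal conversion, standard impurity or a hidden isomer. Adding areas also presumes similar detector responses, which has not been demonstrated.
7. Use the totals to obtain label recoveries and corrected native spike recoveries. Even after correction, sediment concentrations may be little more than half the true value.
8. Multiply C by the accumulation rate in g/cm²/year to get flux in ng/cm²/year. Plot it against date, showing nondetects as upper limits.

Present recoveries beside the profile. If the apparent decline coincides with the change in sediment type, check whether differing spike recoveries could explain it before crediting the upgrade.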